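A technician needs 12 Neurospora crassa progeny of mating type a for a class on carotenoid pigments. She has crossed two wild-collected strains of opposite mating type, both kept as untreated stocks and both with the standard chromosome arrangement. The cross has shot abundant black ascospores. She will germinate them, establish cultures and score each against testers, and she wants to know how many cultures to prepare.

**1. When would she doubt a 1:1 ratio?**

She would doubt it if a parent were mutagenized or rearranged, since selective spore death can make one mating type scarce even among random picks.

**2. Does that apply here?**

No. Both parents are untreated wild strains with matching karyotypes, so she can use p = 0.5 without a pilot.

**3. How many cultures should she type?**

She needs 12/0.5 = 24 on average. For about 95% assurance, the smallest n satisfying np − 1.645√(np(1−p)) ≥ 11.5 is 33. She should pick a few more to cover establishment losses.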